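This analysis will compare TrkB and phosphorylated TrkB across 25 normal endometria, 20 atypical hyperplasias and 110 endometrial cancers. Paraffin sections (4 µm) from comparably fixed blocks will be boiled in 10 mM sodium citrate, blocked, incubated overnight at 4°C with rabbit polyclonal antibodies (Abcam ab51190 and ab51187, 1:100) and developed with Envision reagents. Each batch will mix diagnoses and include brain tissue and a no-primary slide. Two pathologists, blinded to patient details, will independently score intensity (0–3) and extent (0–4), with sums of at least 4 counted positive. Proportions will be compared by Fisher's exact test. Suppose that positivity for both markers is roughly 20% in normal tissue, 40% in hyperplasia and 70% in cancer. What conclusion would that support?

Let's follow a section through and ask what else could turn it brown. Citrate boiling can unmask endogenous biotin in endometrial glands, but Envision is biotin-free. Residual peroxidase or sticking of the polymer would show on our no-primary slide, so detection artefacts are unlikely to explain the gradient.

Fixation and retrieval also alter epitopes, and phosphates can be lost before fixative penetrates. However, we have comparably fixed blocks and mixed batches, and total TrkB follows the same trend, so handling is an improbable explanation for a fifty-point gap.

Could the polyclonals bind something else? Brain and no-primary controls cannot exclude that, and phosphorylation sites are similar among Trk receptors. But to create this pattern, off-target binding would have to dominate both stains and rise in step with diagnosis. Some background is plausible, while that coincidence is much less so. Phosphatase-treated sections and TrkB-negative cell pellets would firm up the assignment.

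We can conclude that TrkB and phospho-TrkB immunoreactivity is more frequent in cancer than in normal endometrium, consistent with increased expression and activation. The contrast of about 77/110 against 5/25 is convincing. Hyperplasia looks intermediate, although 8/20 against 5/25 would not reach significance. This is an association, and does not establish that TrkB drives progression or that each receptor is more phosphorylated.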